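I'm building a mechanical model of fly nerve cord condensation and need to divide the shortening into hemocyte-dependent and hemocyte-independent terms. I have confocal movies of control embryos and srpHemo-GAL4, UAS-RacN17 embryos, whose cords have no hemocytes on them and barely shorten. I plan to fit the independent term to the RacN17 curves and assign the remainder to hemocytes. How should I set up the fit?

Fit that term to embryos that never make hemocytes. Your RacN17 cells are still secreting collagen IV in the head, and such embryos suffer herniated guts, distorted cords and an extra block to condensation. Your model would credit all that damage to normal hemocyte function.

Film a hemocyte-free serpent mutant beside its siblings, checking by staining that even the head is empty. Divide length lost by starting length to get S, then constrain the hemocyte share to 1 − S(mutant)/S(sibling). Don't rescale the existing curves, because the evidence is too sparse to provide a correction factor.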